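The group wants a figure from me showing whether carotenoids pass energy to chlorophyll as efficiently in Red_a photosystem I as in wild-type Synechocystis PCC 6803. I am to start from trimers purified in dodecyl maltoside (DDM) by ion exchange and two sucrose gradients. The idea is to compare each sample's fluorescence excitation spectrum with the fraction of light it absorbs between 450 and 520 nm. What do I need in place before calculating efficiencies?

My denominator is absorbed light, so I need it to belong to the complex's own pigments. At this stage of purification, these trimers can still carry unequal amounts of loosely bound carotenoid. An excess in the wild type gives a carotenoid-shaped dip at 350–520 nm in mutant minus wild type, even with every structural carotenoid present in the mutant. That would go straight into my efficiencies and look like an effect of the mutation. A solvent extract won't rescue me, since it pools loose and integral pigment.

What matters most, then, is putting both samples through one more gentle gradient. It largely removes the loose-carotenoid signal and hardly alters the red chlorophyll difference.

First I'll take room-temperature spectra at an optical density of 0.8 at 680 nm in 30 mM Tricine-NaOH pH 8, 15 mM NaCl, 0.05% DDM. I'll keep them, because it isn't known whether the imbalance is chance carryover or a real strain difference, and the spin would erase either.

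Next I'll dilute each stock to 50% with 30 mM Tricine-NaOH pH 8, 75 mM NaCl, 0.05% DDM, layer it on 10–30% sucrose in that buffer, and spin at 242,832 × g for 12 hours. I'll collect the trimer bands and scan them as before.

Then I'll divide every spectrum by its 550–750 nm area and multiply by its chlorophylls per monomer, 95 for wild type and 96 for the mutant with its added chlorophyll. I'll subtract wild type from mutant at each stage and overlay the curves. A shift in the red difference would send me looking for damage or free chlorophyll. A persistent carotenoid feature would call for pigment analysis and independent preparations.

I expect any blue-green dip largely to disappear while the red stays put. I'll then attribute it to loose pigment and measure both excitation and absorption on the repurified trimers for the efficiency figure.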